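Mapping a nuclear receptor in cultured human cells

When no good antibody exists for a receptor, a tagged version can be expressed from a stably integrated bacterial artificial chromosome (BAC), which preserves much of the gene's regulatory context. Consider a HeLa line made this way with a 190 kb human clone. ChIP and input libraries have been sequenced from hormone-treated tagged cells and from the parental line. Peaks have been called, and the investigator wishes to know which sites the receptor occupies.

Begin by withholding all peaks in the genomic segment from which the BAC was cloned, whatever their scores. Its boundaries can be found by aligning the clone's end sequences.

The reason is that transgene reads align to this segment regardless of the integration site. With c times the normal DNA dosage, subtracting input yields c × (ChIP − input), so slight background excesses can become significant. Parental cells have normal dosage and cannot be trusted to expose them. A tiny fraction of the genome may thus supply a substantial share of the calls.

Next, discover the receptor's motif using only outside peaks. Readmit a withheld site when independent evidence supports it, for example a strong motif at a distinct summit. A motif common in random, peak-sized windows of the segment counts for little, and replication counts for nothing. Report the boundaries and both sets of sites.

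Dosage is the likely explanation rather than a proven one, and true sites lacking motifs may be lost. As a check, the withheld peaks should be motif-poor compared with those retained.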